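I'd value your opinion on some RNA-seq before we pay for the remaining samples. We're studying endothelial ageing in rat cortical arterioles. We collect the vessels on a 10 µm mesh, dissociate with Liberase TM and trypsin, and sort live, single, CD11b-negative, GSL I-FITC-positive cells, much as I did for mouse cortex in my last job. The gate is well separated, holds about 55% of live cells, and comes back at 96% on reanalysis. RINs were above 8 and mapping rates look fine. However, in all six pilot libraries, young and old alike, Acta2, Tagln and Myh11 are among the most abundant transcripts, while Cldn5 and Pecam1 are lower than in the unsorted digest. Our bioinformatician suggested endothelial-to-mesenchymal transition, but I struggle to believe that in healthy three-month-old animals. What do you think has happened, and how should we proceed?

I think you have sorted mostly smooth muscle cells. Although GSL I marks endothelium in mouse brain, in rat arterioles digested with Liberase TM and trypsin it can label smooth muscle and leave CD31-positive endothelium unstained. This doesn't hold in every lab, so check it in your prep.

Endothelial markers falling below the input means the gate depletes endothelium, and 55% is plausible for smooth muscle in arterioles. Transition is very unlikely in every young animal, and 96% reanalysis only confirms that the cells are lectin-bright. Less likely, endothelial fragments stuck to muscle cells could be passing your singlet gate.

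I'd hold the remaining samples and do the following:

1. Co-stain a digest with lectin and PE anti-rat CD31, such as TLD-3A12. Two separate single-positive populations would show that your gate misses the endothelium. Compare with and without trypsin, which can strip CD31 and damage cells.
2. Cytospin sorted cells and stain for smooth muscle actin and ERG. Single actin-positive, ERG-negative cells confirm the wrong population, while mixed pairs call for better dissociation and doublet gating.
3. Sort live, single, CD45-negative, CD11b-negative, CD31-positive cells, without requiring lectin binding. If staining stays poor, try Liberase alone or ERG-sorted nuclei.
4. Before sequencing, use qPCR at both ages to confirm Cldn5 and Pecam1 enrichment and strong Myh11 and Acta2 depletion against the input.

Keep the pilot data, which may be useful for studying smooth muscle ageing.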